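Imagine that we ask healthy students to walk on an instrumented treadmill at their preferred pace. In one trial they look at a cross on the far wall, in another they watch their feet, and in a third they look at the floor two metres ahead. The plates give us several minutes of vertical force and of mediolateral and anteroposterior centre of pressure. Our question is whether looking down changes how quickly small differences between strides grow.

For each signal, we reconstruct its states, pair nearest neighbours from different cycles, and plot their mean log separation against time. Now, when will that curve stop climbing?

You might answer that walking repeats, so one stride should be plenty. For vertical force it is too much, because the bend comes at a half to three quarters of a stride. Mediolateral pressure needs one and a half to two strides. Anteroposterior pressure, which repeats every single step, takes longest of all. Drift along the belt might explain that, although the idea is untested. Your one-stride slopes would describe three different portions of three curves.

So read your limits off the vertical axis. Follow each curve until it flattens. Call its starting value zero and its maximum one hundred. Mark where it first reaches ten and ninety, and fit a line through everything between. That slope is your exponent per stride.

This buys consistency, with no guarantee of greater reliability. Look at whether each line covers the steep part, and nudge the limits. Then test walking speed as a covariate, because it can hide a gaze effect.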